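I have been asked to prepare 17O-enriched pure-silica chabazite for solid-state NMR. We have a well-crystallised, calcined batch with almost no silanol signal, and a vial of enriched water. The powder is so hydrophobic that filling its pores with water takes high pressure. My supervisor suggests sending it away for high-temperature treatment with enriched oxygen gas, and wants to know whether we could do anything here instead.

Liquid water exchanges oxygen with these frameworks at room temperature without filling their pores. The little that enters breaks and re-forms bonds, even where silanols are undetectable, so I needn't dismiss our vial. I'll stir a portion in excess enriched water for a week and dry it at 80 °C, expecting roughly 40–50% replacement, though batches may differ. Diffraction and 29Si NMR only check damage, which stirring can cause. I'll measure enrichment by short-flip-angle 17O MAS intensity per milligram against a known standard. Afterwards it stays dry, since ordinary water would remove label.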